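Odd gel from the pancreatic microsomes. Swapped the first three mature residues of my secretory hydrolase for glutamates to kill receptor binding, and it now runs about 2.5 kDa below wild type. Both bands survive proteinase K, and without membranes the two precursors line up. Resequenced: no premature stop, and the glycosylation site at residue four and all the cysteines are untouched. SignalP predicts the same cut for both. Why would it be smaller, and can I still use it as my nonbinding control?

It has most likely lost the glycan at residue four. One N-glycan adds about 2.5 kDa, and three glutamates between the cleavage point and an intact site can prevent glycosylation while cleavage stays normal. Some acidic mutants keep their glycan, so check yours. Protease protection shows that both proteins entered the microsomes, while the matching precursors argue against a charge effect on migration.

I wouldn't use it as the control yet, because lost binding could reflect either the glutamates or the missing sugar.

1. Denature both products, treat with Endo H for an hour at 37 °C and run beside untreated samples on a long gel. If wild type drops to the mutant's position and the mutant doesn't move, the difference is glycosylation. If the gap persists, check for altered cleavage by N-terminal analysis, since SignalP is only a prediction.
2. If it is the glycan, change asparagine four to glutamine in both wild type and mutant. Both should comigrate with your current mutant. If the glutamine-only protein still binds and the double mutant doesn't, use them as your matched positive and nonbinding controls. Keeping both glycan-free matters because a nearby sugar can itself hinder receptor contact.
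3. Compare hydrolase activity, and secretion if you'll use cells, to check that the mutants fold properly.

If the glycan matters for binding or folding, try single glutamate substitutions or neutral ones such as alanine, leaving residue three native where possible. Screen these in microsomes for wild-type mobility before spending time on binding assays.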